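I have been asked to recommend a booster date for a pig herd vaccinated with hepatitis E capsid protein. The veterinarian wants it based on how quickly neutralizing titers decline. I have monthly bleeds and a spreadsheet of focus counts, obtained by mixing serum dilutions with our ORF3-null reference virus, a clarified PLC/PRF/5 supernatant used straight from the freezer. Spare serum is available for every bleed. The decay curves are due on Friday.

I cannot fit these counts yet. Even without ORF3, PLC/PRF/5 cells release plentiful virus wrapped in membrane, which hides the capsid and makes positive sera look negative. I would mistake shielding for lost antibody. The stock needs the same stripping as wild type: 1% sodium deoxycholate for 2 hours at 37°C, then 50 kDa ultrafiltration. I will retitrate the retained virus, check known positive and negative sera against treated and mock-treated aliquots, and repeat the bleeds. My recommendation must say that the curves track anti-capsid activity without establishing protection.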